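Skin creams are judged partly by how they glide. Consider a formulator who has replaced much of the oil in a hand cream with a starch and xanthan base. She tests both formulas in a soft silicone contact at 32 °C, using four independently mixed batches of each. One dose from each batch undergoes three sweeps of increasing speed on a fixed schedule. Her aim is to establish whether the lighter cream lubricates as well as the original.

The answer may depend on how much the cream has been rubbed. Each sweep can disrupt a thickened emulsion, so the next begins with altered material. If the lighter formula loses friction faster, the customary removal of sweep 1 will make the creams look more alike than they are when fresh. A grand average also blurs the contrast.

Arrange each formula's results in a table with doses as rows and sweep numbers as columns, one table per speed. Calculate means and standard deviations down the columns only, retaining column 1. Plot both creams against log speed in a separate graph for each column. Then compute (μ₁ − μ₃)/μ₁ along each row at the low-speed friction peak to compare how readily they change.

This reasoning comes from food emulsions, so verify it for cosmetics. Apply a fresh dose to cleaned, used surfaces. A recurring drop, especially one that differs between formulas, points toward sample change. A drop found only on new surfaces suggests conditioning, in which case the first sweep may be omitted.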